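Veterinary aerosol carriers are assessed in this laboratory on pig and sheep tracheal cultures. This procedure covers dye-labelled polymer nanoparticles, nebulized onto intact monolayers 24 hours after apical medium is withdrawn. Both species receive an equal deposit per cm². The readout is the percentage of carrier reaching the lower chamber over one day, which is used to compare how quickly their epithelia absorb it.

1. Measure the fluid covering each culture before dosing. Its depth may vary severalfold, making equal deposits unequal in concentration and travel distance. Aspirate about ten dedicated, unrinsed inserts per species and apply depth (µm) = 10 × volume (µL) / area (cm²). Use confocal microscopy below roughly 10 µm, where pipettes are unreliable.
2. Include the measured mist depth, since it joins that fluid. Compare initial concentrations as µg/mL = 10 × deposit (ng/cm²) / combined depth (µm).
3. Run a dose series, as shallow fluid may favour clumping. Work where signal is quantifiable and percentage passage is independent of dose in both species.
4. Rinse insert bottoms and move them to clean plates directly after dosing, so stray mist is not counted.
5. Harvest two pooled apical washes, cells and lower medium separately at early and late times. Lower medium alone cannot distinguish carrier waiting in fluid from carrier held by cells.
6. If the wetter culture retains carrier apically and then draws level, vary depth and reconfirm integrity. A fluid-induced delay remains a hypothesis until the lag tracks depth.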